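A microscopist would naturally assume that dividing two signals from one dye cancels fading. Yet the two signals of the calcium indicator Fura-2 can fade at different rates, so their ratio drifts while calcium stays constant.

Urine analysts likewise divide metabolite levels by osmolality, the total solute concentration, to cancel dilution. If a signal stays flat while drinking dilutes the urine fourfold, division invents a fourfold rise. Both methods trust a reference that moves independently.

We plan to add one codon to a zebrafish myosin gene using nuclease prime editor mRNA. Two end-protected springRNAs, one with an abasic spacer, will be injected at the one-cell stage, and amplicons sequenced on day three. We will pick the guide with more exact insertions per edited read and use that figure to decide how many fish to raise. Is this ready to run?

Ask whether the choice being tested affects the divisor. If it does, the result can climb with no increase in the thing you want.

| Case | Numerator | Moving reference |
|---|---|---|
| Imaging | First signal | Second signal fades faster |
| Urine | Flat metabolite signal | Drinking lowers osmolality |
| Editing | Exact reads | Spacer removes scaffold-containing edited reads |

The spacer could therefore win without supplying more useful alleles, leaving you short of founders. Revise the plan.

- Assume unchanged yield from the spacer. It helps in human cells, but gives no detectable gain at the few zebrafish loci examined.
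- Include a pegRNA with a homology arm of about 13 nt and a 10–13 nt primer-binding site. Expect several times more exact insertions.
- Incubate at 32°C, sequence about ten embryos individually per guide, and base fish numbers on exact reads over all reads.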